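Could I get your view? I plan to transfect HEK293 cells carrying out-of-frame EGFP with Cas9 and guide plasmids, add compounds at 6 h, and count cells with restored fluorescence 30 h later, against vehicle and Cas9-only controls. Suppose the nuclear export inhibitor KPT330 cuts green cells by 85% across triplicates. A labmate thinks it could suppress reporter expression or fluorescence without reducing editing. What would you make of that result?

A green cell has received the plasmids, made Cas9 and guide, repaired a cut into the right frame, and accumulated enough EGFP to cross the gate. The Cas9-only control establishes background, but does not show which step a compound affects.

If editing were untouched, the labmate's explanation would require about six of every seven frame-restored cells to become undetectable. For a well-separated positive population, that means severe dimming, roughly tenfold or more, with the survivors crowded against the gate. KPT330 has no appreciable absorption at EGFP wavelengths, so optical interference is implausible. It inhibits exportin-1, whereas most mRNA leaves through NXF1, and EGFP protein fluoresces in either compartment. Prolonged treatment can reduce protein synthesis, partly by impairing ribosomal subunit export, but modest dimming would mainly remove borderline cells. It is unlikely to explain 85%.

Toxicity also deserves consideration, since 30 hours of exportin-1 inhibition can slow growth or kill cells. However, explaining this result through cell loss would require a conspicuously depleted culture or strongly selective death of transfected cells. Expressing green cells as a fraction of live cells removes most of that concern.

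The likeliest reading is therefore that KPT330 really reduces productive editing of the reporter. That does not make it a direct Cas9 inhibitor. At 6 h, most Cas9 has yet to be made, so a reduced supply of Cas9 or guide, perhaps through altered RNA export, could lower editing without affecting the enzyme's activity. Sequencing indels at the target would confirm and size the effect, while treating cells with an in-frame reporter would measure any contribution from dimming. The result merits follow-up as an editing hit, with its mechanism still open.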